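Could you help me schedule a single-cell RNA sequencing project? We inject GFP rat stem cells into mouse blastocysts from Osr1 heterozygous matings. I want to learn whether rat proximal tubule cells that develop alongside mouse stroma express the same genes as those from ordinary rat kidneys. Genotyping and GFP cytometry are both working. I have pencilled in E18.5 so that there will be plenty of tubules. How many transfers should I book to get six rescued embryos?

At E18.5 you may get none, however many you book. Kidney rescue needs around 30–40% rat contribution in the tail, a level that appears incompatible with survival past E14.5. Kidneys found later would probably come from non-null embryos and be mostly mouse. Your tubules will have to develop in culture.

1. Run a pilot with collection at E13.5, eleven days after transfer into E2.5 recipients. Log viability, host genotype and kidney count for all embryos. Non-nulls occasionally lack kidneys, so rely on the genotyping assay.

2. Run each dissociated tail through the cytometer. Confirm in non-null littermates that tail GFP follows kidney GFP, and do not substitute lung.

3. Graph kidney count against tail GFP by genotype. Take the interval between the least chimeric null with a kidney and the most chimeric null without one as your threshold. The figures I gave are provisional, so this check matters.

4. Calculate the fraction of live null chimeras with kidneys on either side of that interval. If none approaches 30–40%, improve donor contribution before judging rescue. Otherwise, divide six by the rescued embryos obtained per transfer, and add an allowance for validation and culture losses.

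5. Validate a few kidneys by species-specific RT-qPCR, normalising mouse transcripts to mouse Gapdh. Expect little mouse Six2 or Ret compared with non-null chimeras. Mouse Foxd1 should persist, reflecting the mixed stroma that interests you.

6. Put the remaining kidneys on filters in DMEM with 10% serum for five to seven days. Stain some for WT1, PAX2 and LTL, and commit to sequencing once you see LTL-positive tubules.

7. Culture stage-matched rat kidneys identically, or the effects of culture will look like effects of the host.

Your conclusions will concern differentiation in explants. Renal function and survival after birth have not been established for these chimeras.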